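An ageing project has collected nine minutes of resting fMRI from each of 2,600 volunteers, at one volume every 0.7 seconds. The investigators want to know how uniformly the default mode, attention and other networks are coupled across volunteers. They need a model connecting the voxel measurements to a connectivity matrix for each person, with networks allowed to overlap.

Write one volunteer's data as D = MA + E, with maps M, time courses A and noise E. Suppose the default mode network contains two distinct signals, one of which also reaches two attention networks. A 25-mode fit supplies only their blend. Controlling for that blend leaves some shared signal behind, so the attention networks appear directly connected. Because blends differ between volunteers, so does the false edge.

The remedy is to give subcomponents their own rows in A. Stochastic PROFUMO at 100–150 modes adds these as overlapping modes while preserving broad networks. This is the likely reason that large cohorts show sparser, far more uniform connectivity at that size, even from short recordings.

The argument requires the added rows to survive. Classic PROFUMO can empty all but about 40, and a version change alone may be insufficient. Smooth uniformly to about 5 mm FWHM, omit subject-level SVD reduction, and count genuine group and subject modes.

From each time-course correlation matrix C, calculate Q = (C + 0.01I)⁻¹ and zᵢⱼ = atanh(−Qᵢⱼ/√(QᵢᵢQⱼⱼ)). Correlate upper triangles between volunteers at each dimensionality. Since shrinkage could also produce uniformity, repeat without the group prior and check that split halves identify individuals.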